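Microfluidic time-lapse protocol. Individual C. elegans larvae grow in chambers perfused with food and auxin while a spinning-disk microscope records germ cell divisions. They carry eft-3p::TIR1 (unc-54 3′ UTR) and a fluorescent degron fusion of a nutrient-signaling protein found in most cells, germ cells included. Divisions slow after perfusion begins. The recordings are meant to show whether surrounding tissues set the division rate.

1. Record target fluorescence inside marked germ cells throughout perfusion. This driver, though called somatic, can deplete germline protein, so slower divisions alone prove no outside influence. Published experience is inconsistent, so verify it in your chambers.
2. At each time, calculate (test − background)/(reference − background) to track the remaining fraction. Background comes from untagged worms, and reference from tagged worms lacking TIR1.
3. Repeat with sun-1p (germ line) and lim-7p (sheath) drivers to distinguish the sources.
4. Infer outside control only where divisions slow while germline signal holds.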